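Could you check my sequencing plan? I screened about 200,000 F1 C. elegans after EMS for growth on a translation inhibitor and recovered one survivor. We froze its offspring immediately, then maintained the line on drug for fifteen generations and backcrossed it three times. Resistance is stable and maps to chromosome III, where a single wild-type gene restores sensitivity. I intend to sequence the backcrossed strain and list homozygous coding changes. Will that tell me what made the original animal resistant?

It may give you only half the answer. Your rescue suggests a recessive loss of function, yet your survivor was an F1 and presumably heterozygous. It may have needed a second recessive mutation in the same complex or pathway. Once the first became homozygous and sufficient, a partner in an essential gene could have vanished, even on drug. Here is what I would do.

1. Sequence the original freeze and the parent, using the backcrossed strain only for comparison.
2. Retain heterozygous and homozygous missense, nonsense, splice and frameshift calls. Don't demand allele fractions near 0.5 or persistence in later stocks.
3. Map using early material, then test every remaining candidate by RNAi in wild type on drug, even after your gene scores. Negative results exclude nothing.
4. Recreate your chromosome III allele and test both zygosities. If one copy reproduces the founder's resistance, stop there.
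5. Otherwise, compare double heterozygotes with both singles at the screening dose. Plate plenty, because survivors may be scarce and scrawny. Evidence for partner loss is limited, so this test matters.
6. Balance any lethal or sterile partner, and genotype it after every thaw.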